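Dear student,

Levan plates are meant to reveal bacteria that cut levan, a large fructose polymer. One looks for clear halos, yet an active clone can make a cloudy one, probably because clearing takes much more digestion than the first cuts provide. Any test that demands something beyond the activity sought will overlook cases that stop short.

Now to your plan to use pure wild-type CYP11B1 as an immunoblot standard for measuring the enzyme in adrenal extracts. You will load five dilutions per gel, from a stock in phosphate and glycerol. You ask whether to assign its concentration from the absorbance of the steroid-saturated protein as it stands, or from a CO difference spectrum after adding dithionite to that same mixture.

The CO peak is your clear halo, since it appears only after a further reaction. Enzyme that remains unreduced is your cloudy clone, present but unscored. Your antibody will see it regardless, so each standard lane would hold more than its label says, and you would underestimate the enzyme in every extract. Unlike a cloudy halo, the missed material is hidden in a difference spectrum, so looking more carefully won't help.

Take your first option, because CYP11B1 is only partly reduced by dithionite, even when saturated with substrate. Give about 1 µM enzyme 400 µM 11-deoxycorticosterone, and make sure that the peak shifts fully to about 392 nm. If a shoulder remains, check for leftover imidazole. Then divide A393 in a 1 cm cell by 0.096 and multiply by the dilution to get µM. Should you want a CO value too, use a fresh aliquot with 5 mM Cymal-5 instead of steroid, and accept it only if absolute spectra show complete conversion to the 448 nm form.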